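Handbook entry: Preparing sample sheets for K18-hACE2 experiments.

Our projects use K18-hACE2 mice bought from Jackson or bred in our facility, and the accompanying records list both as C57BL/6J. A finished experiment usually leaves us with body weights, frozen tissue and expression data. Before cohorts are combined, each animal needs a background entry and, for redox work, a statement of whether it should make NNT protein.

These samples come from a line founded on C57BL/6J × SJL/J, and only the first of those strains carries the Nnt deletion.

1. Genotype every mouse by PCR that distinguishes both alleles, unless both parents are verified homozygotes. Whole purchased cohorts can carry intact Nnt, and backcrossed colonies can remain mixed.
2. Record the result separately from supplier and pedigree, because an intact allele excludes pure C57BL/6J, while the deletion does not prove purity.
3. Predict full-length NNT in carriers and none in deletion homozygotes. Mark the rest unknown, since paperwork cannot settle it.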